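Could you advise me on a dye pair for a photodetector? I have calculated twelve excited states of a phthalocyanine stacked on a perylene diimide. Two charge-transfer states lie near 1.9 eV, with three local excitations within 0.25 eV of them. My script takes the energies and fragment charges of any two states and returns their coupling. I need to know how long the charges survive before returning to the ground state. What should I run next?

Run multistate fragment charge difference, including the ground state. Nearby local excitations can contaminate pairwise transition charges, and the large gap multiplies that error. Recombination couplings can come out 30 to 100 times too large, even for fairly pure states, while separation couplings shift at most about threefold either way.

Diagonalize the donor-minus-acceptor charge matrix over all thirteen states. Transform the Hamiltonian into that basis, rediagonalize within the neutral and charge-transfer blocks, and read the couplings between blocks. Evidence across systems is mixed, so add states until the values settle and compare them with your script's.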